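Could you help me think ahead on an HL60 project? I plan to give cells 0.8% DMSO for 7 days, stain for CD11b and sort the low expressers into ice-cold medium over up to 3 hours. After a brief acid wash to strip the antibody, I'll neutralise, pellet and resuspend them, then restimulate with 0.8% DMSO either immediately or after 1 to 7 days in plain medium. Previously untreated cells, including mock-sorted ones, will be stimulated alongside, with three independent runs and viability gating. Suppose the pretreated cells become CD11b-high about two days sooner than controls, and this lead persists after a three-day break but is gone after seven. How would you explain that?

The likeliest explanation is that the CD11b-low cells had already moved partway towards differentiation, into a primed, reversible state that CD11b does not reveal. On restimulation they have fewer steps left, hence the two-day lead.

Carried-over DMSO is a poor explanation, because it washes out quickly and the lead survives three days in plain medium. The mock-sorted controls cover handling, and picking low expressers should, if anything, favour slow responders.

Loss of the lead by day seven suggests that the priming factors or chromatin changes decay or are diluted by division, although unprimed cells outgrowing primed ones could contribute. Either way, the population's memory lasts between three and seven days.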